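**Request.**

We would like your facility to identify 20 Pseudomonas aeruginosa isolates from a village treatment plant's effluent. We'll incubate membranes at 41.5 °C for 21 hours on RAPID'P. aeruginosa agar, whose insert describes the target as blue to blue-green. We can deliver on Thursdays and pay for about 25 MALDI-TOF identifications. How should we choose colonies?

**Reply.** That description could easily become an entry requirement, and requirements drawn from classic examples shut out real but atypical ones. In electrical recording, standards set for robust cells would probably disqualify many valid currents from small, fragile cells. Choosing by the insert would likewise leave most of your target on the membrane, and you would fall short of 20.

With effluent on this medium, most true colonies show some brown, while those that are simply blue or green are usually something else. Pick about 30, including brown and mixed shades. Restreak them directly on four plates of the same agar and incubate as before. This inexpensive step removes about a quarter, yet keeps almost every P. aeruginosa. Bring us the 22 or so that regrow blue, green or brown.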